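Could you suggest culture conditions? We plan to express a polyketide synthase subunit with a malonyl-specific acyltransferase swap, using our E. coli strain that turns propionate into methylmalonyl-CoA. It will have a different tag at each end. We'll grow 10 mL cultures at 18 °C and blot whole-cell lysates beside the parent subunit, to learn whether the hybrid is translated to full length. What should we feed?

A construct with a new substrate requirement makes me ask whether the customary feed covers it, since an undersupplied enzyme can pass for a defective one. In this host, propionate makes methylmalonyl-CoA abundant while malonyl-CoA stays scarce, so a good malonyl swap can produce mostly methyl product. Judging specificity therefore calls for malonate feeding with the importer MatC and ligase MatB, which can move the ratio over a hundredfold.

That error requires a product readout, however, and you are measuring polypeptide length. Your enzyme may well go short of malonyl-CoA, but it will run at the same position whichever extender it loads.

Use your existing strain and ordinary propionate feed, inducing with 0.1 mM IPTG. Run a low-percentage gel with an uninduced lane, and look for a band of the expected size that carries both tags.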